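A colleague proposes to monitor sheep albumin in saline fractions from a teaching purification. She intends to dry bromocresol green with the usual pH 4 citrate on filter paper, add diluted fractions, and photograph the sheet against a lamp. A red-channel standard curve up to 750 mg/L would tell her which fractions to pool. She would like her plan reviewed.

These readings come from albumin changing the dye's colour, with a response that depends strongly on buffer pH. For bovine albumin, pH 5 doubles or triples the slope, so pH 4 may waste signal, although the gain is unconfirmed for sheep. She should prepare 2.5 mM dye in 10 mM citrate at both pH values. In one session, she should run triplicate 0, 300 and 750 mg/L sheep albumin in saline and in blank column eluate. If pH 5 is steeper and linear, with matching blanks and slopes in both liquids, she should switch. Otherwise, she should keep pH 4.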